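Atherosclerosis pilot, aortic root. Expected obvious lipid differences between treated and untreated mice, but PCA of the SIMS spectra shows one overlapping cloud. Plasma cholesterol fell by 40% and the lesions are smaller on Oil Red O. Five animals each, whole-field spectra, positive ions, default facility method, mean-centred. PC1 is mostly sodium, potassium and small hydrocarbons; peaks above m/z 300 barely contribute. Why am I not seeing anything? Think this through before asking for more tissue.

Most likely your analysis is hiding the lipids. Mean-centring alone lets the biggest peaks dominate, so PC1 describes salt and general fragmentation, while whole-field spectra dilute plaque with wall, myocardium and empty lumen. You probably don't need more tissue yet.

Go back to the raw images and draw plaque regions using adjacent Oil Red O sections. Exclude sodium, potassium, substrate and contaminant peaks, normalise to the remaining summed signal, then Poisson scale and repeat the PCA, looking beyond PC1. Also compare a few preselected peaks directly, such as m/z 369.35 (cholesterol and its esters) and 184.07 (phosphocholine), using one value per mouse.

Next, inspect the summed plaque spectrum. If clear lipid peaks appear above m/z 300, reprocessing is worthwhile. If they are near noise, no scaling will rescue them. Look for OCT (repeats 44 apart) or silicone (73 and 147) covering the surface. Your existing sections may respond to a light argon cluster sputter, or to three 30 second washes in cold 150 mM ammonium formate if salt dominates. Test one, then reacquire in both polarities, ideally with a cluster beam. MALDI or LC-MS is the fallback for intact cholesteryl esters.

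If good plaque spectra still overlap, that may be real. Treatment can produce smaller lesions of similar composition, and five mice per group will reveal only large differences.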